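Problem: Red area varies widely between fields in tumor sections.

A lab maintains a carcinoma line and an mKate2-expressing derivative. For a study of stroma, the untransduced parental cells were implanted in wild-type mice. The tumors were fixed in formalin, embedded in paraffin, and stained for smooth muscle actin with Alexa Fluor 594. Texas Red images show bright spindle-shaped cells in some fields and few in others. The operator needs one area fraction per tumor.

Set a single threshold from the ordinary staining controls and apply it to fields sampled evenly across each tumor. The existing slides and dye are suitable.

A different dye would be worth considering if the tissue expressed mKate2, because that protein can remain fluorescent in dewaxed sections and add to the area seen through Texas Red filters. These tumors arose from parental cells in wild-type hosts. Neither carries the reporter, so proceed with routine quantification.

1. Image a no-primary section and a known positive section from the same staining run. Choose an exposure that avoids saturation and a threshold that excludes nearly all control background while retaining clear staining.
2. Lay a regular grid with a random starting point over each tumor, and acquire fields at those settings. Stroma is often patchy, so choosing the most striking fields by eye exaggerates its extent.
3. Outline viable tissue in each image. Exclude folds, tears and necrosis by the same rules throughout, preferably without knowing the experimental group.
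4. Apply the threshold and inspect the overlays. Check that red blood cells and debris have not been selected. Vessel walls also contain smooth muscle actin, so decide beforehand whether they belong in the measurement.
5. Add up the positive area across fields, divide by the total viable tissue area in those fields, and multiply by 100. This keeps a partly empty field from counting as much as a full one.
6. Report one percentage per tumor, and use the animal as the unit for group comparisons. If the estimate shifts appreciably when fields are added, sample more of the section.

Bright spindle-shaped cells that are absent from the no-primary control are consistent with the expected stromal staining. Their uneven distribution does not call for new slides.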